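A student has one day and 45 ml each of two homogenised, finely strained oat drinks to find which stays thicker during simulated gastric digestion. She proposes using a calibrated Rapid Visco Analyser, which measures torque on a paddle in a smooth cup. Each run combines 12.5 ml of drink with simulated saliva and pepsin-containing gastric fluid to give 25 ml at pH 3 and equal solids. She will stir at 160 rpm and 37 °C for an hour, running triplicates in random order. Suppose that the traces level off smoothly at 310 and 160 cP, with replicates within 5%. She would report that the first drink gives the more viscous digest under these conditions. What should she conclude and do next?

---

Her reading rests on paddle torque reflecting the thickness of the whole digest, so it is worth asking how that could fail. At pH 3, with pepsin working, oat protein and oil droplets might aggregate. Clumps could catch on the paddle and inflate one reading, or a weak gel could slide on a watery layer at the smooth wall and make the thicker sample appear thinner.

Catching clumps should produce spikes and poor agreement, however, and continuing separation should produce drift. She has smooth plateaus and replicates within 5%, from homogenised, finely strained drinks under constant brisk stirring. Steady wall slip could give a smooth trace, so it is not strictly excluded. But reversing a nearly twofold difference would probably require a cohesive mass, and an oat drink diluted by half and continuously swept by a paddle is unlikely to form one. A real difference in flow resistance is much the simpler explanation.

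The instrument is less reliable with very thin liquids, but from general knowledge of it, 160 cP is comfortably measurable. Volume, solids, pH and temperature are matched, and random order makes drift through the day an unlikely cause. The digests may thin differently with shear and rank differently in a gently moving stomach, but her claim is limited to these conditions, so that does not undermine it.

The plan also fits her resources. Three runs use 37.5 ml of each drink, and the six runs take six hours plus cleaning. The remaining 7.5 ml cannot supply another run, and none of these doubts justifies giving up a replicate.

I would be confident in her conclusion. She should run the triplicates as proposed and, given those traces, report that the first drink produces the more viscous digest, with an apparent viscosity of about 310 against 160 cP at pH 3, 37 °C and 160 rpm. Her next step is to write it up with the traces and the replicate spread.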